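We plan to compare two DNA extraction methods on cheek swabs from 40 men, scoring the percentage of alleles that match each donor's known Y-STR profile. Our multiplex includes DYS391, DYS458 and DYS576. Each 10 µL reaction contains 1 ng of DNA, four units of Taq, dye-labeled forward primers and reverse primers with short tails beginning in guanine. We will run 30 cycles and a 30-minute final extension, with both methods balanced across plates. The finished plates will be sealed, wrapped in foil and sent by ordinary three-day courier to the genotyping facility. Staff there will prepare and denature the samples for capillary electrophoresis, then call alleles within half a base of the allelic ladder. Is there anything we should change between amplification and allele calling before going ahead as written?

My first thought is that DNA tolerates three days in the mail. The seal limits evaporation, the foil protects the dyes, and denaturation at the facility deals with reannealed strands. Incomplete adenylation could leave peaks one base short, but the guanine-led tails and long final extension address that. Stutter arises during cycling and should affect both methods similarly.

But am I shipping only DNA? Taq survives 30 cycles, and nothing here removes it, the magnesium or the leftover nucleotides. Four units in 10 µL is 0.4 units per µL, against 1.25 units in 50 µL, or 0.025 per µL, in a basic PCR. That is a lot of enzyme spending three days at an uncontrolled temperature.

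I could argue that extra time merely completes the desired single-base addition. That assumes Taq stops there, however, and nothing stated establishes this for these tailed products. Slow further addition could produce shoulders or peaks one base too long, outside a half-base window. The ladder would not correct this, because it would not have shared the journey. The effect could also vary with each product's end sequence, so good calls at one locus would not clear the others.

Would balancing the methods across plates rescue the comparison? It spreads the exposure fairly, but both match percentages could still fall, obscuring a real difference or making shipping artifacts look like extraction failures. The known profiles would reveal mismatches without identifying their cause.

Stopping the enzyme is cheaper than investigating it. EDTA would work, but adds salt that can weaken electrokinetic injection, while cleanup adds handling and losses. Freezing leaves the reaction's composition alone.

I would therefore freeze the sealed, wrapped plates promptly after cycling and ship them on enough dry ice to outlast a delay, to be kept frozen until preparation. I expect correctly sized peaks with the calling window unchanged. I am unsure whether ambient shipping would actually spoil your calls, but confident that freezing largely removes that risk.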